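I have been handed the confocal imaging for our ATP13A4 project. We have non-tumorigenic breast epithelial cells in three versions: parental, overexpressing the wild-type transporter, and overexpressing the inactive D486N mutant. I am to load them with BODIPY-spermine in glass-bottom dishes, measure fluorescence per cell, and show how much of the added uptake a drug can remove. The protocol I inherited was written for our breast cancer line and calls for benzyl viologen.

My first decision is the blocker, and I should use methylglyoxal bis(guanylhydrazone), or MGBG. Benzyl viologen can suppress a cancer line's native uptake while leaving ATP13A4 overexpressers as bright as vehicle. It may act on an upstream step that varies between cells, though that is unproven. I could easily mistake those bright images for an idle transporter. MGBG is a spermidine analog that competes for uptake in both settings.

I will give all three lines 10 µM MGBG or vehicle for 30 minutes, add 1 µM probe for two hours, wash, and image at fixed settings. My medium needs heat-inactivated serum and no aminoguanidine.

After subtracting background, I will take the wild-type minus mutant difference in each condition. One minus the ratio of the treated difference to the vehicle difference gives me the fraction blocked, which may be well short of one.

I also need a viability stain, because overexpressers are sensitized to MGBG. Since the evidence comes from one cell background, I will pilot both drugs before booking the long imaging session.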